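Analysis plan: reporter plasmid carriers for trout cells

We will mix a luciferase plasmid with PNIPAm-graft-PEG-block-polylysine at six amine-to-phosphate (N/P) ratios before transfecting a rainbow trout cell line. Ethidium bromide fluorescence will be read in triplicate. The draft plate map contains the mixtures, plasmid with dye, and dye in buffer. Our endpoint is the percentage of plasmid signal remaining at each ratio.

No well on this map contains polymer and dye without DNA. That matters because this copolymer family can itself dim ethidium by about 25%. Subtracting dye in buffer would then remove too much background, and a mixture reading level with it would score zero despite containing accessible DNA.

We will therefore add a DNA-free blank for each of the six polymer concentrations, matching dye, buffer, incubation and any heating. One plate will hold these blanks (P), the mixtures (S), plasmid with dye (D) and dye alone (B).

The endpoint will be 100 × (S − P)/(D − B), reported as relative dye accessibility. The denominator retains B because the plasmid reference contains no polymer. Since the 25% estimate is preliminary, we will calculate our own quenched fraction, 1 − P/B, and use a common blank only if that fraction is zero within error throughout.

The correction is approximate, as bound and free polymer may quench differently. We will check for a plateau, confirm binding by gel retardation and assess compactness separately by light scattering.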